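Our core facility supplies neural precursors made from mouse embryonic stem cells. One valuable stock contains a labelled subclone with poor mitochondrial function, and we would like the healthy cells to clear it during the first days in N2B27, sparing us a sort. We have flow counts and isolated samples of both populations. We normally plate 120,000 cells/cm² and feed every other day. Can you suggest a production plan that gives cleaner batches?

Spread the same cells over about six times the area, aiming for 20,000 cells/cm², and change the medium daily. Heavy plating with infrequent feeding sounds as though it should starve out weak cells, but it can preserve them. Amino acid shortage sustains their protective ATF4 response, whereas elimination requires extracellular L-proline to repress it.

Use a fixed volume with about 0.2 mM proline. Resist adding a surplus, since an extra 0.5 mM can kill healthy cells too.

Evidence for the density effect is limited and other labs' findings are mixed, so try it before committing a batch. Plate your mixture at 10,000, 20,000, 40,000 and your usual 120,000 cells/cm², with each population alone at matching total densities. On days three and four, calculate the subclone's expansion as cells recovered divided by cells seeded. Its elimination is 1 − (expansion in the mixture / expansion alone).

Use the density giving the best clearance while the separate cultures grow well, and scale up by adding flasks. Check each batch by flow, because incomplete clearance may still require sorting.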